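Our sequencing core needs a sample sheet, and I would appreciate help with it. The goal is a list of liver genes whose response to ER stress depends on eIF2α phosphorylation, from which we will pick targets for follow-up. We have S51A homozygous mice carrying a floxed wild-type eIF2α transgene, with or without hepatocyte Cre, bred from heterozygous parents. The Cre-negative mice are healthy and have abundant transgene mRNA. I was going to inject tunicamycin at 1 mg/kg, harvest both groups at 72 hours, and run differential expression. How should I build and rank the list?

Your list depends above all on the reference group, so add heterozygous littermates before booking the run. The Cre-negative homozygotes still make S51A protein, and their transgene may supply enough normal protein for health but too little for ER stress. Genes that fail to respond in both of your groups would look independent of phosphorylation and drop off the list.

1. Breed heterozygous and homozygous transgene carriers, each with and without Cre. Make the Cre-negative heterozygotes your reference.

2. Measure total liver eIF2α protein relative to mice lacking the transgene. For a fold change R, estimate the wild-type fraction in homozygotes as (R − 1)/R. An R of 1.5 would mean a third, below a heterozygote's nominal half. Do not substitute the mRNA ratio. The estimate assumes unchanged mutant protein, so it serves only as a warning.

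3. Pilot the challenge in all four genotypes for as long as you intend the experiment to last, with frequent checks and humane endpoints. Compare eIF2α phosphorylation, CHOP induction, serum ALT and AST, TUNEL and cleaved caspase-3. Incomplete rescue may merely postpone injury. The evidence rests on one line and no protective protein level is known, so let this pilot decide.

4. Move the harvest ahead of any deterioration, starting at 24 hours or earlier. At your dose, even rescued homozygotes may not live to 72 hours, and failing livers would largely report cell death. A late harvest requires piloting a lower dose.

5. Sequence vehicle and treated animals of each genotype, balanced across batches. Fit genotype, treatment and their interaction.

6. Rank genes by how much their treatment response differs between Cre-positive homozygotes and the reference, controlling the false discovery rate. Use Cre-positive heterozygotes to flag effects of Cre or transgene removal.

7. Report rescued homozygotes separately. Count them as controls only if they match heterozygotes in signaling, injury and survival.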